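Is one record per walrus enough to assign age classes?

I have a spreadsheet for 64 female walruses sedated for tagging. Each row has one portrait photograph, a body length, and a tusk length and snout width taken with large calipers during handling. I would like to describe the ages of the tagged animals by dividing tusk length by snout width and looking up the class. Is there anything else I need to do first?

You can go ahead with the ratios as planned.

One record per animal causes trouble when the lengths are read from an image. A tusk leaning toward or away from the camera looks shorter than it is, even in an apparently good portrait, so ages come out young. In that situation you would compare many frames to find the squarest view. Your lengths came from calipers placed on the animal, however, so camera angle never entered them. You have no reason to hunt for video, adjust ages upward or attach a warning about foreshortening.

Here is the procedure.

1. Check for transcription errors and confirm that both measurements use the same units. Use the portraits to flag obviously broken tusks.

2. Identify any calves and yearlings from body size.

3. For the rest, divide exposed tusk length by snout width.

4. Assign the oldest class whose lower limit the ratio reaches. The limits are 0.10 for age 2, 0.27 for age 3, 0.45 for ages 4–5, 0.65 for ages 6–9, 0.94 for ages 10–15, and 1.27 for animals over 15. For example, a 21 cm tusk and a 28 cm snout give 0.75, which falls in the 6–9 class.

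5. Keep any animal lacking a usable measurement in your table, placing her visually in 0–2, 3–5 or 6+ years if possible.

6. Report the count and proportion in each class.

Describe the results as estimated age classes, because walruses of the same age differ in their proportions. The ratios of 4–5-year-olds and 6–9-year-olds overlap considerably however carefully they are measured. Also keep your conclusions to the tagged animals, as you propose, since those chosen for handling need not represent the herd. For that purpose, the measurements already in your spreadsheet are sufficient.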